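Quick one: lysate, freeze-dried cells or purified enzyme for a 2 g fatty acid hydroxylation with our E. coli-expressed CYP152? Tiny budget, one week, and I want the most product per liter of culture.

Use clarified lysate. CYP152s run on hydrogen peroxide, so intact cells offer no cofactor advantage, and purification costs yield and time. Freeze-dried cells mainly help with storage.

The catch is E. coli catalase, which competes for peroxide. Use a catalase-deficient strain if one is already at hand. Otherwise, compare feed rates in 1 mL reactions first. If they fizz and convert poorly, a quick nickel purification, assuming a His tag, becomes worthwhile.

Express at about 20 °C with 0.5 mM ALA. Even then, about half of a strongly expressed CYP152 can lack heme, and much of that can be loaded after lysis. Incubate some clarified lysate for 16 hours at 4 °C with 0.02 mg hemin per mg total protein, freshly dissolved in dilute NaOH. Leftover hemin may waste peroxide, so treat the rest only if this portion outperforms untreated lysate in your trials.

Start with 1 to 3 µM P450 and 10 mM fatty acid in 100 mM phosphate, pH 7.5, with 5% ethanol or DMSO at 25 °C. That means roughly a liter for 2 g. Feed peroxide at 1 to 2 mM per hour, since large additions destroy the heme. Plan on 1.5 to 2 equivalents, or more with catalase present, and add fresh lysate if conversion stalls while peroxide strips remain positive.

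Check the trials by GC after derivatization, because these enzymes can give both alpha and beta hydroxy acids plus alkene. Allow three days for expression, two for hemin loading and trials, and two for scale-up. To work up, acidify to pH 2 and extract with ethyl acetate, including the protein precipitate, which traps product.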